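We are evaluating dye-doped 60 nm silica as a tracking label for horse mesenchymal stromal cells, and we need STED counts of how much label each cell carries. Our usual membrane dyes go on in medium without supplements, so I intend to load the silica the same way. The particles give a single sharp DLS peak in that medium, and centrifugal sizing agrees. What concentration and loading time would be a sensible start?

Try 9 × 10¹⁰ particles/mL, about 18 µg/mL at your size, for 5 hours at 37 °C, but make the suspension freshly in growth medium with 10% serum. The serum is the most important part.

A sharp peak only shows that the silica behaves in the tube. Once it meets cells without serum, it can collect into micrometre-scale lumps on their membranes and stay on the coverslip through washing. You then have no workable imaging setting, because enough excitation to see one particle drives the detector into saturation on the lumps. Watershed cannot rescue them either, as there are no valleys between the signals.

Load one coverslip, rinse twice, fix, and look at it by STED. Go ahead if you see separate puncta without big surface patches, and try less silica otherwise. Do this before committing your cells, since the starting values come from a lung epithelial line and may not transfer. Check lactate dehydrogenase leakage too.

Report fully internal objects per cell after loading in serum, remembering that one spot can hold more than one particle.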